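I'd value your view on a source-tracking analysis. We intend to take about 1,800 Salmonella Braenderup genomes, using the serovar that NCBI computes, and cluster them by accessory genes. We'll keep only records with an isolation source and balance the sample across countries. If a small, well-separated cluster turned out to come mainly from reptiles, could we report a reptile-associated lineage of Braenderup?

Your analysis would establish the cluster and its source, but its name would be borrowed from a calculation you never repeated. Borrowed classifications can be wrong for a block of related samples at once. Clustering then picks out that block very well, and it looks like a discovery.

Your reptile cluster could thus be a related serovar with its own ecology. You would credit Braenderup with a reservoir that belongs to something else, and might misdirect later investigations. It could equally be real, since some serovars comprise several separate lineages, and gene content alone can't tell you which.

NCBI's SeqSero2 result and your own are not equivalent. They can part company in around 5% of genomes, predominantly in one direction, which here would be about 90, plenty for a cluster. The discrepancy is unexplained, and you'll need to measure it for Braenderup.

Run SeqSero2, SISTR and bettercallsal on all the isolates, and see whether changed names coincide with the cluster. If so, build a tree for the differing antigen, using fliC or fljB for H and rfb for O, with undisputed isolates and confirmed references. Cluster the cgMLST profiles too, but don't be reassured by SISTR's cgMLST serovar label, which can hand the original name to an antigenically distinct neighbour.

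Rename the cluster if local calls, antigen tree and clustering all oppose the stored label. If only genome similarity suggests another name, report it as unresolved and seek antiserum typing. Call it a Braenderup lineage when your own calls and its antigen genes support that name.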